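The CD69 assay is supposed to rank T cell receptors by sensitivity, using a marker that stimulated cells accumulate. Overnight, though, the marker approaches a ceiling and weak receptors draw level. The ranking is clearer at about four hours.

I also read that bacterial profiles of fish-tank water can reveal antibiotic exposure on the last dosing day, yet look ordinary a week later, possibly through flushing. Whether by catching up or washing out, treated and comparison groups converge while the observer waits.

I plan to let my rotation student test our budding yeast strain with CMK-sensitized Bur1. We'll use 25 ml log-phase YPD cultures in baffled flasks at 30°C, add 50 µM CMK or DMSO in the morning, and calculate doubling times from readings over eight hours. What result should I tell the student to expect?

My two flasks could converge too. Inhibition in liquid can begin lifting after roughly one doubling, probably as kinase is renewed and free drug disappears, and even 50 µM may not arrest growth. Like the overnight marker or week-old water, our fit would mostly reflect what came afterwards. I should predict possibly similar doubling times, which wouldn't prove insensitivity.

Other groups' experience is mixed, so we'll check by blotting Rpb1 linker phosphorylation at 0, 15 and 90 minutes, looking for a drop and partial return. For the actual sensitivity test, we'll spot threefold dilutions beside the parent on 10 µM CMK and DMSO agar. After two to three days, only the sensitized strain on CMK should show little or no growth.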